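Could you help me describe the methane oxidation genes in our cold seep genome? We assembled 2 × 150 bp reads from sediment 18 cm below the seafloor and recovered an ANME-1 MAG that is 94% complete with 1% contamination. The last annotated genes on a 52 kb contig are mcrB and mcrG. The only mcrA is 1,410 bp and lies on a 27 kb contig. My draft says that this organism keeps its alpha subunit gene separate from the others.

Hold that sentence, because you may have two mcrA loci. Some ANME-1 have a roughly 1.7 kb operon copy plus a similar, shorter one, and assembly can leave the former as an uncalled stub.

1. Start with the unannotated DNA between mcrG and the contig end. Run blastx against full-length ANME-1 McrA, or blastn against the gene if little remains. Protein lists will miss it.
2. Confirm that the 1,410 bp gene has sequence on both sides, and look there for XerC/XerD-type integrases, possibly with COG4090 genes.
3. Place both sequences on a full-length reference. Covering the same positions with different neighbors indicates two loci. Complementary pieces at contig ends suggest one split gene.
4. Check junction reads, the assembly graph, and both contigs' coverage and taxonomy.

With a stub and flanking integrases, write "a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA." With too little DNA to search, leave copy number unresolved, despite your good quality scores. This pattern rests on a few MAGs, so confirm it by PCR or long reads if possible.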